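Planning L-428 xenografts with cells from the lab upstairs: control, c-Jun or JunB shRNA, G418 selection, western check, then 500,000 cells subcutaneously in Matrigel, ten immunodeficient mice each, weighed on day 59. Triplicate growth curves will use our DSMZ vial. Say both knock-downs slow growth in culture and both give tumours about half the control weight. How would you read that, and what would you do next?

The two cell sources deserve a thought, since the upstairs stock could have drifted or been mislabelled. However, all three mouse groups come from that same stock, so its history cannot by itself create a difference between them. Misidentification would change which cell line your conclusion applies to, but nothing here points to it, and the same response in DSMZ cells is reassuring. A routine STR profile and mycoplasma test before injection are enough.

The handling is also shared. G418 stresses cells and selects survivors, but the control goes through it too. Its absence in the mice could allow weakly silenced cells to take over, which would tend to understate the effect. Matrigel supplies growth factors and can leave some residual mass, but it does so in every group and is unlikely to manufacture a twofold difference. Off-target silencing remains possible, although two different hairpins against related factors would both have to impair growth incidentally.

I would read the result as good evidence that c-Jun and JunB each support L-428 growth in culture and as xenografts, with neither fully compensating for the other. Half the weight is only about one net doubling lost over 59 days, so modestly slower proliferation could explain it without any special role in the tumour environment.

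Next, I would confirm that knockdown persists in the harvested tumours, and use a second hairpin or resistant cDNA rescue for each gene. Then compare BrdU incorporation and apoptosis in culture, alongside Ki-67 and cleaved caspase-3 in sections, to distinguish slower cycling from increased death.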